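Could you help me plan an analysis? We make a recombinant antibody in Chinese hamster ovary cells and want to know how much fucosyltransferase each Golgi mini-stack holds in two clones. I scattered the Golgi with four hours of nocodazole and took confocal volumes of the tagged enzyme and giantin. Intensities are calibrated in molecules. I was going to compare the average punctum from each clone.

First find out how many stacks your puncta hold. In endothelial cells, about half appear to remain as pairs, which makes the average punctum about 50% richer than one stack. Evidence from other systems is limited and mixed, so measure this in both clones. Your shorter treatment does not guarantee single stacks.

Start by getting the single-stack length, l, from electron microscopy of treated cells, and look for pairs while you are there. The endothelial figure of 0.6 μm is only a provisional guide for hamster cells.

Next, deconvolve, segment on giantin without cutting touching pairs apart, and measure each object's length, L. Assign it max(1, round(L/l)) stacks. Your value for each cell is the enzyme in all those objects divided by all their assigned stacks. This matters especially if one clone pairs more, since it would otherwise seem to have more enzyme per stack.

Finally, compare that value with one from singles alone. If they disagree, present singles and pairs separately. Give each clone's paired fraction, and show whether the comparison holds as you adjust l and the threshold.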